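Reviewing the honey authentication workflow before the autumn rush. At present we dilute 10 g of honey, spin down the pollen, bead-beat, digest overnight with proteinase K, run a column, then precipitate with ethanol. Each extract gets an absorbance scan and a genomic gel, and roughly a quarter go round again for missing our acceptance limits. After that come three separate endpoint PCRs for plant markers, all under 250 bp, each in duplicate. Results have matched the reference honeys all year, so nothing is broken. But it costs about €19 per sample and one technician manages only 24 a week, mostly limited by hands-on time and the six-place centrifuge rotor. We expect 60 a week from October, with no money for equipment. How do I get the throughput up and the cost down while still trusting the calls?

Drop the ethanol precipitation, genomic gel and absorbance limits, and let amplification decide whether an extract passes. Short targets tolerate fragmented DNA, and absorbance is unreliable at honey's low yields, so many of your repeats are probably unnecessary.

1. Test that first by amplifying about a dozen rejected extracts. If the calls match their repeats, you can eliminate most of that rework.
2. Elute in 30 to 50 µL and go straight to PCR. Keep the bead-beating, which opens the pollen, and the overnight digest, which costs little labour.
3. Run 12 samples daily, preparing one rotor load while another spins, with an extra extraction blank per batch.
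4. Multiplex the markers if their sizes resolve on a gel, cutting six reactions to two. Otherwise, use 10 to 15 µL singleplex reactions. Keep duplicates, since scarce pollen can drop out.
5. Include positive and no-template controls, and require a short universal plant amplicon before trusting a negative. Retry failures at 1:5 and 1:10 before re-extracting.

Before October, compare both workflows on about 20 honeys, including references, dark honeys and weak positives. Validate multiplexing separately, as it can lose faint targets.

Time a trial week and recost it. If the rotor still limits you, try crude bead-beaten lysate with an inhibitor-tolerant polymerase, reserving columns for failures.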